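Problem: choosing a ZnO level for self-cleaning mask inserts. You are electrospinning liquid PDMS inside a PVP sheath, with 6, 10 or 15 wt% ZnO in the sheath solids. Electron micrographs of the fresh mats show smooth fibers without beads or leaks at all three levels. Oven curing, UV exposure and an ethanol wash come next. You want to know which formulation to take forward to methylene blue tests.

Likely trouble: All three formulations may finish as nearly airtight films. The sheath holds each fiber's shape whatever the state of its core, so fresh micrographs cannot predict what survives washing. ZnO touching uncured silicone may hinder crosslinking or encourage the layers to mix, although neither explanation is proven. Fibers can merge even when only about 1 wt% ZnO remains.

Remedy: Take the ZnO out of the sheath and attach it after the fibers are cured and washed.

1. Spin with plain PVP solution as the sheath, collecting on a mesh at 100 °C. Make several extra mats as controls, since airflow varies considerably even without particles.
2. Cure for 24 hours at 100 °C.
3. Rinse three times in ethanol to remove the PVP.
4. Immerse the supported mat in 0.1–0.35 mg/mL ZnO in isopropanol, supplying 4–14% of the membrane's mass. Volume equals ZnO mass divided by concentration, so a 50 mg membrane at 10% needs 5 mg, or 20 mL at 0.25 mg/mL. Expect aggregates if you supply 22% or more.
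5. Illuminate at 365 nm and 5 mW/cm² for two hours, then rinse and dry.

Verification: Before any dye work, image the finished mats for fusion and measure airflow. Aim for the commercial mask range of about 80–180 L/(m²·s) at 100 Pa. A sealed film can bleach dye well, so bleaching says nothing about breathability.

Then choose the lowest loading with adequate activity against a UV-exposed, particle-free control. Around 3 wt% retained may add no activity, while around 7 wt% should be active but may give less consistent airflow. Test filtration separately, because alcohol dissipates electrostatic charge and one layer may pass about a third of submicron particles.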